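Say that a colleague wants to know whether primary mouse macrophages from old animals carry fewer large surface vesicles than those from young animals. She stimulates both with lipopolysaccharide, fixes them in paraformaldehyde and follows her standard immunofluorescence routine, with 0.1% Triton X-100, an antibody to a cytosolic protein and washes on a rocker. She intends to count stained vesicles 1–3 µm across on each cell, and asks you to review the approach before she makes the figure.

The vesicles are counted only after they have been through detergent and rocking washes, so the figure assumes that fixation holds them in place. In a stimulated macrophage cell line, large fixed vesicles detach in just 0.01% SDS plus 0.004% Triton X-100, and numerous vesicles disappear even during milder staining. Whether primary cells or Triton alone behave this way isn't established, so she should check retention on spare coverslips from both age groups.

1. Fix in 4% paraformaldehyde in PBS for 45 minutes at 37 °C and rinse gently. Leave the rocker off, and never pipette onto the cells.
2. Count attached vesicles by transmitted light on cells that can be found again.
3. Combine 150 µL of 0.1% SDS, 60 µL of 0.1% Triton and 9.79 mL of PBS, giving 0.0015% SDS and 0.0006% Triton.
4. Give one set of coverslips this mixture for 8 minutes at room temperature, another PBS alone, and a third her usual Triton treatment. Wash each once with PBS, with equal care.
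5. Block with 5% bovine serum, wash, and apply primary and secondary antibodies in PBS for an hour each. Keep these solutions and their washes free of detergent, and include an isotype control.
6. Mount with DAPI, recount the same cells by transmitted light, and examine internal staining by confocal microscopy.

If her usual detergent retains the vesicles, she can keep it. If the trace mixture retains more and stains their interiors, she should switch. If PBS alone loses as many, she needs gentler handling. Should the check be impossible, the trace mixture is the precaution to take.

She should then process old and young cells identically with the chosen treatment, and present the stained counts as lower bounds on the number of vesicles per cell.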